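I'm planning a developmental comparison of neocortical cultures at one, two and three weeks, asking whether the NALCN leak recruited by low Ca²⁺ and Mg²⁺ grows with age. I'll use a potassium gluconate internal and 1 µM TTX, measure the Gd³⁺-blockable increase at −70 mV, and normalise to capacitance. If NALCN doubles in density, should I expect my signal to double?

That depends on whether the blocker's effect belongs wholly to one channel. A compound with two opposing effects shows you only their balance, which needn't track either. There's a nitric oxide reductase that ought to run faster when valinomycin discharges the voltage across its vesicle, yet the drug also slows the enzyme directly, so a real stimulation can go unseen.

Your counterweight is likely to be a voltage-dependent outward current, recruited by the same drop in divalents and also sensitive to Gd³⁺. Expect small signals at rest, occasionally of the wrong sign. I can't tell you how that current changes with age, so a doubling of NALCN could look like a steep rise, no change or even a decline.

At every age, collect the Gd³⁺-sensitive increase over steps from −100 to −50 mV, averaging the last 5 ms of each 50 ms step. Compare ages at −100 mV, where the mixing appears slightest, and convert to −70 mV with the driving-force factor of 0.7. Treat the converted numbers as ballpark values rather than upper bounds. They require constant conductance, and would be too low if your NALCN loses conductance with hyperpolarization, as it can in cell lines. Inward current that decays during the step is a warning, though a flat trace doesn't prove the scaling right.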